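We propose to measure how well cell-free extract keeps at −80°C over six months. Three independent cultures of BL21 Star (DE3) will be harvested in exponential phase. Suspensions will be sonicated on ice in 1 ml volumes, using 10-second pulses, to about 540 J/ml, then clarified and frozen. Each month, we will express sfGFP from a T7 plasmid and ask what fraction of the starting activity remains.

The extract will be prepared without run-off, the additional warm incubation and spin used in some protocols. Strain alone would be an incomplete reason for this choice. When BL21 Star (DE3) is over-sonicated, at about 1,070 J/ml, an hour at 37°C and a second centrifugation increase its protein yield. Our dose is about half that, where direct freezing generally gives high yields. The exception at moderate energy, sfGFP in Rosetta-gami extract, involves a strain we are not using.

The work will proceed in these steps.

1. We will sonicate each tube to the specified energy and record the joules delivered with the batch details.
2. We will clarify the lysates, pool the supernatants from each culture separately, and freeze single-use aliquots, so that repeated thawing is not confused with storage time.
3. We will establish starting activity from aliquots thawed the day after freezing. Each batch will be assayed in triplicate, alongside a reaction without plasmid.
4. We will repeat the assay monthly with a fresh aliquot, holding plasmid concentration, reaction composition, temperature and reading time constant. A fluorescence standard will be included to correct for changes in the plate reader.
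5. We will subtract the no-plasmid signal, average the triplicates, and divide each monthly value by the starting value for the same batch.
6. We will plot retained activity against storage time for all three batches and report their mean and range. The culture will be the unit of replication, since wells from one extract reflect only assay variation.

Because the reported fraction compares each batch with itself, ordinary differences in starting yield need no further adjustment. The specified energy, strain and reporter all suit the standard preparation, so we will clarify once, freeze directly and begin the storage series.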